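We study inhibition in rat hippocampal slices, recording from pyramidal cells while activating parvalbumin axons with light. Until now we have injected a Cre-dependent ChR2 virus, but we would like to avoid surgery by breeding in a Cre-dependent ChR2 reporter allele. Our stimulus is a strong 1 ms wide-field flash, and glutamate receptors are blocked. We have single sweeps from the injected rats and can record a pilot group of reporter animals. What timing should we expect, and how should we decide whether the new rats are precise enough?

Each current you record is the end of a chain: ChR2 depolarizes axons to threshold, spikes trigger release, and receptors open. A reporter allele may supply less ChR2 than a virus, which would lengthen the first step. Under a strong flash, that step can take longer yet remain very repeatable, and summation across many axons plausibly smooths the remaining variation.

You should therefore expect a later mean onset with similarly low jitter. For latency L and a fixed delay c, SD(L + c) = SD(L). Rejecting the reporter rats because their responses are late would confuse delay with imprecision.

1. Decide how much jitter your experiments can tolerate.
2. Match stimulation between groups. A reasonable starting point is 1 ms blue flashes at about 5 mW/mm², every 30 seconds, at 32–34°C, with ionotropic glutamate and GABA-B receptors blocked.
3. Measure the time from flash onset to current onset in individual sweeps, since averaging conceals variability. Take each cell's mean as its latency and its standard deviation as its jitter.
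4. Inspect onset against sweep number for drift, which would inflate jitter. Currents can run down in amplitude while keeping their timing.
5. Compare latency and jitter between groups in separate Mann–Whitney tests, with confidence intervals. Use the latency difference to estimate the offset, and judge precision from jitter alone.
6. If responses fail or scatter, vary light power to see whether stimulation is marginal. Before attributing lateness to an extra synapse, compare it with a known direct connection using the same expression route.
7. Report latencies separately by route, even if you pool other properties.

This expectation rests on limited evidence from one mouse pathway, and lower expression is an inferred explanation. Your pilot is the check for rats. Adopt the line if the confidence interval for its jitter lies within your tolerance.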